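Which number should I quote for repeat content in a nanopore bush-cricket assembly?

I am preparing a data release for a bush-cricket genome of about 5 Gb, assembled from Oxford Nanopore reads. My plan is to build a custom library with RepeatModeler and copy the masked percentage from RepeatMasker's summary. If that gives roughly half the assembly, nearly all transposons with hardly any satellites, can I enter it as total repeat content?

That summary is produced by matching your assembly to a library and adding a built-in search for simple and low-complexity sequence. Whatever escapes both is left out, even though the total may look reasonable.

In the large long-read assembly of the slug Deroceras laeve, this workflow misses most tandem sequence and reports almost no satellites, while Tandem Repeats Finder (TRF) adds upwards of a quarter of the assembly. It is uncertain how far that carries over to a bush-cricket, so you cannot borrow the amount as a correction. For any large long-read assembly, though, a separate search is the default.

Make a copy with the interspersed repeats turned into Ns and run standalone TRF on it. Save the settings, including the maximum period, since longer units go unreported. Merge overlapping calls, as one array can appear at several periods. Your total is the length covered by either TRF or RepeatMasker divided by assembly length.

Compare this with RepeatMasker's full coverage, simple and low-complexity hits included. If little is added, your original number was adequate. Otherwise, release the combined figure and itemize TRF's contribution.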